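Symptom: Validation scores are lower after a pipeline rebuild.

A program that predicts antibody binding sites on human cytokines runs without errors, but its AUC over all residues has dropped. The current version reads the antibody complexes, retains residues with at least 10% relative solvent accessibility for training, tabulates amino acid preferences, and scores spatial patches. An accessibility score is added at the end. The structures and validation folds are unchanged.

The 10% cutoff is the likely cause, because training omits the core while evaluation includes it. Patch scores rely heavily on the different compositions of surface and interior, and the final accessibility term cannot fully compensate for erasing that difference. Stricter cutoffs tend to cost more.

Remove the cutoff and recalculate log[p_epitope(a)/p_background(a)] for each amino acid a, counting every non-epitope residue as background. Recompute the distance-weighted patch sums and retune the accessibility weight. Compare versions family by family on the existing folds, and reinstate filtering only if it wins.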